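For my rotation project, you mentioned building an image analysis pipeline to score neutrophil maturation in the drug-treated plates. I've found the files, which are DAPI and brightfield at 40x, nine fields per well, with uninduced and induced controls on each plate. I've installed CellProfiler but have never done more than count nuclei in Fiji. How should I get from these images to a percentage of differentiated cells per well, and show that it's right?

I'd segment nuclei in CellProfiler, classify them by shape in CellProfiler Analyst, and validate against blinded manual scoring. First check that you can see indented or lobed nuclei in the induced controls, since the pipeline depends on that difference. Then build it on one plate.

- Use Metadata to extract plate, well and field, and NamesAndTypes to pair the channels.
- Run IdentifyPrimaryObjects on DAPI, starting with Otsu thresholding and diameters of roughly 5 to 20 µm, converted to pixels. Discard border objects and turn declumping off initially.
- Inspect the outlines, because counting lobes as separate cells is the main trap. If lobes separate, lower the minimum size and merge them with SplitOrMergeObjects. For crowded fields, segment whole cells from brightfield with Cellpose and group lobes by cell.
- Add MeasureObjectSizeShape, MeasureObjectIntensity and MeasureTexture. Solidity and form factor should fall with maturation.
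- Use ExportToDatabase to create an SQLite database and Analyst properties file.

In Analyst, train a random forest on 100 to 200 examples each of immature, differentiated (deeply indented, banded or segmented), dead, and clumps or debris. Include treated wells from several plates, and watch for bright apoptotic fragments, which mimic lobes.

Pool the nine fields and divide differentiated cells by differentiated plus immature cells, then multiply by 100. Aim for at least 300 cells per well, and report cell count and percentage dead alongside to expose toxicity.

To show it's right, freeze the settings and test on plates excluded from training. Have yourself and a colleague blindly score the same 500 or so cells, then report precision and recall, aiming for the classifier to agree with you about as well as you agree with each other. Compare manual and automated percentages across a dozen wells spanning the range, and check that controls separate on every plate.

Finally, label your result as percentage with mature nuclear shape, and confirm a few hits by CD11b flow or NBT reduction, since drugs can change shape independently of maturation. These checks can agree on a false block, though. In ATRA-induced HL-60, the prenylation inhibitor L-778,123 suppresses lobes, surface CD11b and respiratory burst while granulocytic mRNAs still rise. So check apparent blocks by qPCR for ITGAM, ITGB2 and JAML if a drug might affect prenylation or vesicle trafficking. If those rise, wash it out at 24 hours and look for CD11b and burst on day 3, even if nuclei stay round.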